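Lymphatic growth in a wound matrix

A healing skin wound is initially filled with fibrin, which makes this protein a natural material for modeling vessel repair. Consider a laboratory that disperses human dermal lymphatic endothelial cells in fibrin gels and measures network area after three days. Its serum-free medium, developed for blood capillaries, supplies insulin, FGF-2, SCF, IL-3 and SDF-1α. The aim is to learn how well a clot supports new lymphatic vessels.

The telling detail is that the medium was designed for blood endothelium. Given only those five factors, lymphatic cells mostly line up as cords with few lumens, and the cords appear to break up with time. An investigator could easily blame the fibrin for a shortcoming of the medium.

The correction is to oppose regression from the moment the gel sets. Use Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 at 50 ng/mL, and SCF, IL-3 and SDF-1α at 40 ng/mL each. Include four drugs in the very first feed: forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). Replace this complete medium at 48 hours and fix a day later. Branching tubes should open during the third day, with no need for VEGF-C or phorbol ester.

The drugs promote tubes in fibrin as well as collagen, although support is largely visual and comes from a single group. Run drug-free gels alongside, confirm cavities by confocal sectioning after CD31 staining, and measure area at positions chosen beforehand.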